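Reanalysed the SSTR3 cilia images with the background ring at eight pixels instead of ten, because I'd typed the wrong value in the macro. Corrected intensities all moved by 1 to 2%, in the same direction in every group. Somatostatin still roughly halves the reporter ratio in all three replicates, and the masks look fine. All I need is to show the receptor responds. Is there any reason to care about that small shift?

No, it doesn't affect your conclusion. A slightly different ring samples slightly different background, so a 1 to 2% shift in the same direction in every group is what you'd expect. It is tiny beside a halving of the ratio in all three replicates, which shows that the receptor responds.

Use whichever ring size you intended for the whole dataset, record it in the methods and save the macro with the results. Then make the figure, plotting the paired control and somatostatin means for each replicate.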